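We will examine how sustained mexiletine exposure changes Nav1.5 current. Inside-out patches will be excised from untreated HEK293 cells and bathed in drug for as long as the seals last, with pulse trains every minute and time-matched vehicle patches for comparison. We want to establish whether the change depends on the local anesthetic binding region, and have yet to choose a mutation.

Rundown is a familiar objection to long recordings, but the time-matched controls account for it.

Sustained exposure raises a subtler issue, because a drug may acquire a second action that relies on different residues. In intact cells, a day of mexiletine increases current even in F1760A, though not in Y1767A, probably by assisting trafficking.

Such an action needs a cell that can supply channels to its membrane. Your patches leave the cell before they meet the drug, so that supply is absent. You will be measuring direct block of channels already present, and the conventional mutant is the right one. Make F1760A, apply identical trains to mutant and wild-type patches, and expect weaker use-dependent block in the mutant.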